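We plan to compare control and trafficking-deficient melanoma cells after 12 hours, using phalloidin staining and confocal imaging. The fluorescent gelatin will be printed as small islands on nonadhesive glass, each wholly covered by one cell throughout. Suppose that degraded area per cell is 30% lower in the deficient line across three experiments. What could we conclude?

A single figure per cell invites the worry that unlike contributions have been blended, shrinking a large change in one of them. On a continuous coating this is a real risk. Spots away from cells, probably made by vesicle-borne protease, can change far more than those underneath, so they need their own count per cell-free area and a check on migration.

Such blending requires gelatin outside the cells, however, and these islands leave none exposed. Every dark patch belongs to the cell above it, and no cell leaves a trail.

Average degraded area per cell within each experiment and compare the lines as usual. The supported conclusion is that the deficient cells degrade about 30% less of the gelatin beneath them.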